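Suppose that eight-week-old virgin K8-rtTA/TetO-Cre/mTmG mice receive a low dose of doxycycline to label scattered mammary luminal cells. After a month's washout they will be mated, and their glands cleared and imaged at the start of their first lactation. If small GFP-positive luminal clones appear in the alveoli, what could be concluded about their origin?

The inference depends on labeling having stopped when the inducer was withdrawn. Where a mark is permanent, even slight activity in a nominally silent system adds cells that pass for descendants of the original ones. With K14-rtTA, this is a real difficulty: luminal cells can acquire label during pregnancy without doxycycline, probably through promoter leak, and be mistaken for basal progeny.

That error requires a driver that fires uninduced during the chase. This experiment uses K8-rtTA, which gives no detectable leak in a first pregnancy with this Cre and reporter, and collection comes before any second pregnancy. The ordinary reading therefore holds. Count and size the clones in each mouse, and conclude that luminal cells labeled in the virgin contributed to the alveoli.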